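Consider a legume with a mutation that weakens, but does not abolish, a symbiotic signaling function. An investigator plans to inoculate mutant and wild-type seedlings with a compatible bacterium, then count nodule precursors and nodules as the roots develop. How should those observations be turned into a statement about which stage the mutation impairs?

Every nodule is the product of two partners. Write the mean count of a given structure as M(s,t) for the mutant and W(s,t) for wild type, where s is the bacterial strain and t is days after inoculation. The observed deficit is

D(s,t) = W(s,t) − M(s,t).

Assigning a stage from one strain assumes that D would tell the same story with another. Matching wild-type values cannot establish this, because they place no constraint on M.

The assumption fails in Medicago truncatula. Wild-type A17 reaches the same stages with Sinorhizobium meliloti 1021 and S. medicae WSM419, whereas the weak mutant nsp2-3 visibly lags at the outset only with 1021, retaining other defects with WSM419. Other mutants need not follow suit, so D has to be measured twice.

Inoculate five-day-old seedlings of both genotypes with two effective strains separately, at an OD600 of 0.1. Record stages and counts on days 4 and 10, and compare D between strains, allowing for plant-to-plant scatter. Since an early zero fits either delay or blockage, continue to at least day 18. If D changes with strain, report both results as strain-dependent. Otherwise, report the phenotype for those two strains.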